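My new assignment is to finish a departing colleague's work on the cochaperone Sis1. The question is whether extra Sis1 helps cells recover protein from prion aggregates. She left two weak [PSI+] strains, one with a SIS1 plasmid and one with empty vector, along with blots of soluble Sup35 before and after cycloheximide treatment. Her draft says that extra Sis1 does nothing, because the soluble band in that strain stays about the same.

What would that band have done without extra Sis1? Aggregates go on collecting monomer when translation stops, so in this variant it should have faded. Staying level could be the effect itself.

I need soluble after divided by soluble before for replicates of both strains, with empty vector as my benchmark. Then I'll repeat the chase with 3 mM guanidine hydrochloride to inhibit Hsp104. I'll infer extra release only if Sis1 significantly raises the ratio and guanidine brings the decline back. The test wasn't established for cochaperones, so the vector strain gets guanidine as well.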